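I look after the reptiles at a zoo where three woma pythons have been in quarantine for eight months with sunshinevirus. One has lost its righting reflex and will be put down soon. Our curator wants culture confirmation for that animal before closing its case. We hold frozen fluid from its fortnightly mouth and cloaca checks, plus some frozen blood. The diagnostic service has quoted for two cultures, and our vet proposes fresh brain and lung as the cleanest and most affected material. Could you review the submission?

I would change both specimens. After months of infection, brain and lung may show lesions or inclusions without yielding virus, so you could pay for two negatives from an infected snake. Shedding lasts for months, and your stored swabs let you choose a date when it was heavy.

1. Have all the stored swab fluids tested by qPCR, including the oldest, and swab several more times before euthanasia. Submit whichever has the highest load, as there is no established cutoff.
2. Ask the laboratory to vortex and clarify it, use a 0.45 µm filter, and include antibacterials and antifungals in the medium. That addresses your vet's concern about cleanliness.
3. Submit a clarified homogenate of liver and kidney together for the other culture.
4. Request weekly passage, uninfected controls and supernatant qPCR to confirm any syncytia.

This order of preference comes from sparse evidence in carpet pythons and may differ in womas. When you take brain and lung for histology, freeze a piece of each so that you can check later. If neither culture grows, try another high-load swab first.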